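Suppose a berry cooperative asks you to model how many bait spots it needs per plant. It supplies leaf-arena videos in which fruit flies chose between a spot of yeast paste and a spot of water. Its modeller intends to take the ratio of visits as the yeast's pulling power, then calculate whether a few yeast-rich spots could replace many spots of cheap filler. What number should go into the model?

You cannot get that number from these videos. The calculation assumes that filler would be as uninteresting as water. Yet flies can visit a foodless agar droplet several times as often as water and spend far longer on it, sometimes about as long as on bait. Give the yeast credit for all that, and your model may recommend too few spots.

So go back to the bench. Dissolve agar in hot water alone, starting around 1–2%, and check that the set droplets match the paste in size and last the session. Put paste and agar on opposite leaflets, randomise sides, and provide drinking water elsewhere. In other arenas, put agar opposite water. That tells you how much response the blank itself gets.

Now divide paste visits by agar visits from the direct pairing, and calculate a confidence interval with arenas as replicates. Treat contact time separately. Never derive this ratio by chaining other pairings, because visits to agar depend heavily on what sits beside it.

The evidence for this effect is narrow, so measure it in your own flies. Even then, spots per plant must be settled in the field.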